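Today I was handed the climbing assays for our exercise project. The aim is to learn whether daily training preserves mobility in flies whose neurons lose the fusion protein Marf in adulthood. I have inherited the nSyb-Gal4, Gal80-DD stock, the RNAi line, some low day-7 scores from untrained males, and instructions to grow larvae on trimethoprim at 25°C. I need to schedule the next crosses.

I can only preserve mobility that the flies start with. At 25°C, Gal80-DD will let some RNAi through despite the drug, so they could emerge disabled. I'll therefore grow them at 18°C with 1 mM trimethoprim and shift them to normal food at 25°C upon eclosion. I can't assume that suffices for this hairpin. Before training begins, I'll compare day-1 climbing with control RNAi and look for fragmented mitochondria in larval and day-1 neurons. Good eclosion and a blank reporter wouldn't convince me, as both can coexist with damage.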